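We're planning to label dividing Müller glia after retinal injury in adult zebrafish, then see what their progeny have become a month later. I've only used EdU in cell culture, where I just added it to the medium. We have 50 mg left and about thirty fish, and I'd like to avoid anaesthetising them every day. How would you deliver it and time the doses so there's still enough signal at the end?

Give two or three intraperitoneal injections during the proliferative burst. EdU remains detectable a month later in cells that stop dividing, so no dosing is needed during the chase.

1. Make 10 mM EdU (about 2.5 mg/ml) in sterile PBS, warming to dissolve, and freeze aliquots.
2. Under brief tricaine anaesthesia, inject 10 to 20 µl, depending on fish size, with a 30 gauge or finer needle. Three doses for thirty fish use under 5 mg.
3. Dose at about two and four days after injury. The first catches dividing Müller glia, and the second labels progenitors as further divisions dilute the signal. For light lesions, start nearer 36 hours, and add day six for slower injuries.
4. Collect two or three fish four hours after the first dose to confirm labelling with a Müller marker, ideally before committing the rest. Include uninjured controls, since rod precursors and the retinal margin also divide.
5. At one month, run the click reaction, then stain for neuronal and glial markers. Copper quenches GFP, so detect any reporter with an antibody.

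To avoid anaesthesia entirely, pilot immersion in 0.5 mM EdU for several hours on the same days, though each 100 ml uses about 13 mg. EdU alone won't prove Müller origin, which needs genetic lineage tracing.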